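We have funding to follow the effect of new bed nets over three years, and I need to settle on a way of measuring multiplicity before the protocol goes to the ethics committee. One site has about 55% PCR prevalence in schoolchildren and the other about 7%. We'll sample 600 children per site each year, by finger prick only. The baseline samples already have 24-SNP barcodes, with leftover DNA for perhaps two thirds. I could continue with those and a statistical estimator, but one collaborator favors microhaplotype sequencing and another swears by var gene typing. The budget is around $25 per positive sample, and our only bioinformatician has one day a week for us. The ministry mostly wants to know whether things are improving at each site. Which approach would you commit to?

I'd commit to a modest microhaplotype panel at both sites, run by a facility with an established pipeline, and make PCR prevalence the primary outcome. Multiplicity should be secondary, since prevalence answers the ministry's question more directly.

Expect about 330 positives a year at the high site and 42 at the low one, or roughly $9,300 in genotyping. At the high site, 24 SNPs lose resolution beyond about four or five clones, which could hide a real decline. At the low site, most infections will probably be single clones, and no method will reliably show a small change in so few samples.

1. Get an all-in quote for an existing panel of roughly 30 to 100 diverse loci, including repeats and delivery of allele tables. That keeps your bioinformatician's workload manageable.
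2. Pilot about 50 baseline extracts across parasite densities, with duplicates, blanks and known mixtures. Aim for several hundred reads per locus, then fix your density cutoff and calling thresholds.
3. Retype the remaining baseline positives, budgeting about $6,000 in total. Use their barcodes to check that they resemble the samples without leftover DNA, and never compare estimates from different methods as a trend.
4. Collect three or four dried blood spots per child, in the same season and age groups each year, and record net use and recent treatment.
5. Estimate multiplicity with MOIRE, and report the mean and the proportion polyclonal by site, accounting for age, parasite density and school.

If the quote exceeds $25, sequence a random 150 to 200 positives at the high site and all those at the low site. If the pilot fails or you can't retype the baseline, continue the barcodes with THE REAL McCOIL. In that case, set its ceiling, maxCOI, for each site from independent local genotyping, or report several ceilings, since a generous one can inflate single-clone infections at the low site and a tight one would hide complex infections at the high site. Var typing is most useful for very complex infections or antigenic diversity questions, but tends to undercount and needs more specialist analysis than you can support.

Word the consent to cover parasite genotyping generally, storage and shipment, so a change of panel is less likely to need an amendment.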